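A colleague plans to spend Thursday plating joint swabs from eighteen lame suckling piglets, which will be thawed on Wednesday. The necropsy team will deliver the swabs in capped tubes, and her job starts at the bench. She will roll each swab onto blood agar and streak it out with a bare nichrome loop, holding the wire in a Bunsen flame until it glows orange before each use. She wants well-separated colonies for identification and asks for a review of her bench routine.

Her routine is sound. Flaming does fall short at one point in this kind of work, which is when a joint is swabbed through the skin of a frozen and thawed piglet. A flame held to that skin for 2–4 seconds leaves about two thirds of swabs growing mixed flora, and applying 70% alcohol first roughly halves that share. That step belongs in the necropsy room, before the swabs reach her.

What she puts in the flame is bare metal, and she heats it until it glows. Skin gets only a brief scorching, whereas the wire becomes hot enough throughout to incinerate anything on it. Whatever the reason for the poor result on skin, a glowing loop is sterile, and dipping it in alcohol would add nothing.

She should work through each sample as follows.

1. Label the plate with the piglet and the joint, and roll the swab over a small area near the edge.
2. Heat the full length of the wire until it glows, bringing a wet loop into the heat gradually so that it does not spatter.
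3. Let the loop cool without touching anything, since hot wire would kill the bacteria she wants to spread.
4. Streak from the inoculated area into the next sector, then flame and cool the loop before each further sector.
5. Flame the loop again before putting it down, and incubate the plate under the laboratory's usual conditions.
6. Record the colony types and the amount of each, so that the pathologist can weigh them against the lesions.

Some plates will carry several organisms, because nearly a third of such swabs are mixed even when the skin gets both alcohol and flame. Those plates would give her no reason to change how she sterilises the wire. She should go ahead on Thursday with the flame alone.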